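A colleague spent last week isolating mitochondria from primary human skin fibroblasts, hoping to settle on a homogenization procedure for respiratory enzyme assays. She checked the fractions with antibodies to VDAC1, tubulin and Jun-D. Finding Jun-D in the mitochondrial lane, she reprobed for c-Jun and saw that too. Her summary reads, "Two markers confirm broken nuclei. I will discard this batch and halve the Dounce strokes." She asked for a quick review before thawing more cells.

Review: Keep the batch until it has been tested for histone H3. The two antibodies agree, but they share a weakness. Both Jun proteins can reside in mitochondria, as they do in HepG2 cells, and they can bind mitochondrial DNA in primary fibroblasts. An excellent preparation could give exactly this blot, and halving the strokes might just leave more cells unbroken.

H3 is part of the structure of nuclear chromatin, so it can settle the matter. Borrow or buy that antibody. Trying a third transcription factor, such as STAT3 or CREB, risks the same ambiguity.

Run the saved nuclear, mitochondrial and cytosolic samples side by side at one protein load, around 15–20 µg. H3 migrates at roughly 17 kDa, so stop before the dye leaves the gel and use a 0.2 µm membrane if available. Detect H3 together with VDAC1 and tubulin.

Read the nuclear lane first, because only strong H3 there makes a negative elsewhere believable. Then take a long exposure. If the mitochondria show at most a trace of H3, with VDAC1 enrichment and little tubulin, the batch passes and the stroke count can stay.

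A definite H3 band would justify gentler homogenization or a second clearing spin. In that repeat, bring down nuclei at about 720 × g for 7 minutes and leave the bottom 30% of the supernatant behind. Collect mitochondria from the rest at 10,000 × g for 12 minutes, and blot again.

The revised summary should set no allowable Jun percentage, because the normal mitochondrial share has not been established. It should also say that endoplasmic reticulum and other organelles were not assessed. Claiming that Jun is inside these particular mitochondria would take separate evidence, such as properly controlled immunogold labeling.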